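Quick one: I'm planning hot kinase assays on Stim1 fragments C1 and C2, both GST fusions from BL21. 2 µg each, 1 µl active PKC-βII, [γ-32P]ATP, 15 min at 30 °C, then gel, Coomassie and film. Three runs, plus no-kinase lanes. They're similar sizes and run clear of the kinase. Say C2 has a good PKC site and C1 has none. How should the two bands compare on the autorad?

Let's follow the labelled phosphate. It starts on ATP, and whatever goes unused runs off with the dye front or washes out. Some goes onto PKC itself, but that band runs clear of our fragments. Some goes onto the fusions, where phosphoserine and phosphothreonine survive SDS sample buffer and Coomassie staining well.

Within a fusion, could it land on GST? The film cannot distinguish the tag from the insert, and GST does contain serines and threonines. To erase our contrast, though, the tag would have to rival a good PKC site. Folded GST is generally a poor PKC substrate, and both fusions carry about the same amount, so we expect at most a faint shared background. A GST-only lane would show its size. Labelling by anything carried over from BL21 should be slight, and would appear in our no-kinase lanes.

With 2 µg each and similar sizes, we are comparing nearly equal molar amounts, which Coomassie will confirm. We should see a strong C2 band and a blank or much fainter C1 band, with neither labelled in the absence of kinase. A long exposure may bring up C1 while C2 saturates the film, so we should compare them on a short one.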